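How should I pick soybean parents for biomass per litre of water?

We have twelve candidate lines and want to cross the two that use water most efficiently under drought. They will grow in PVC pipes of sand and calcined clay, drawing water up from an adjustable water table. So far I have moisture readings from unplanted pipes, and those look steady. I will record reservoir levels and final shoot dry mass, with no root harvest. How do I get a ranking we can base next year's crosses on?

Most people would pour the mix straight into the pipes, then divide shoot mass by water used. However, soybean can grow stunted and shallow-rooted in bare PVC in this system, so you might choose parents partly for tolerating the container. **Put a polyethylene sleeve in every pipe, even though you will never extract the roots.** Include border pots, because undersized borders give less shade.

Also grow some plants to maturity in your exact clay product first. A clay can wick well yet cause necrotic leaf spots and early death, which your moisture readings cannot predict.

Then proceed as follows.

1. Blend granitic sand and calcined clay 60:40 by volume.
2. Put 5 cm of gravel at the inlet of a capped pipe, 10 cm wide and 40–60 cm tall, and fill with mix. Attach a sight tube and a reservoir-fed float valve.
3. Lay 36-µm nylon mesh on top and couple on a 50-cm rooting pipe.
4. Insert the sleeve, open at the bottom so mix touches mesh, and tap as you fill.
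5. Hold the water 2 cm below the mesh, saturate from above, and drain until moisture stabilizes, about four days.
6. Sow, cap until emergence, and mulch with 1 cm of gravel.
7. After establishment, lower the drought water tables, choosing levels from a plot of moisture against height.
8. Multiply each reservoir's fall by its cross-sectional area to get water use, omitting about four days after each change. Confirm steady moisture profiles and negligible loss once shoots are cut.

Before ranking, inspect rooting depth in a few controls. If they are stunted, check the sleeve and clay, then surface moisture, since shorter columns may help.

The sleeve advice rests on one soybean system, and the effect's cause and size are unsettled. Replicated lined and bare pipes would show whether shoot mass and rooting depth differ in yours.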